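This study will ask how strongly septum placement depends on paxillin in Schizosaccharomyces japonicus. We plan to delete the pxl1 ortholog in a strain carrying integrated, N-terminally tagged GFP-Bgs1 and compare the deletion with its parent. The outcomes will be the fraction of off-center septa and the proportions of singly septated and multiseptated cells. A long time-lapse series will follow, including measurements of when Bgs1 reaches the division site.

A tag shared by mutant and control can change the difference between them. In the related yeast S. pombe, GFP-Bgs1 partially suppresses the ring sliding and septation defects of pxl1Δ. A more stable or active enzyme, altered expression of the integrated copy and strain background are all candidate explanations, with no front-runner. We will treat a similar bias in S. japonicus as something to anticipate and test.

Before filming, we will score wild type and deletion, each with and without the tag, in several independent isolates. Early log-phase cultures will be stained with Calcofluor White, starting at 50 μg/ml. Percent offset will be 100 × (L/2 − d)/L, where L is cell length and d is the distance from septum to nearest tip. We will report the fraction above 10% and both septation classes.

If the mutant-minus-wild-type differences agree between backgrounds within a narrow confidence interval, we will accept tagged strains for offset and septation. Bgs1 arrival times will still be reported with the background named. If the differences disagree or the interval is wide, defect sizes will come from untagged strains.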